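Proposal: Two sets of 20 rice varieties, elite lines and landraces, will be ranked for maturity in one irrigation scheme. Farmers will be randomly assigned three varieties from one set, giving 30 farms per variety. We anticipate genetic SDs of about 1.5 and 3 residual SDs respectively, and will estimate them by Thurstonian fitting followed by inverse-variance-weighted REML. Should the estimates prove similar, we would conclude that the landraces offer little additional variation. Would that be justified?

Review: One might fear that the landraces will go to poorer farms, but random assignment answers that. More consequential is that two spreads are being compared by a method whose uncertainty rises with distance from the average. Giving uncertain values little say clips both ends of a distribution, and clips a broad distribution harder than a narrow one. Unequal spreads are thereby drawn together.

The elite lines should change places often enough for their separations to be estimated. The earliest and latest landraces will seldom change places with anything, so they will carry huge variances and scarcely enter the REML fit. Similar estimates could thus emerge even if the landraces were much more variable, and useful breeding material would be passed over.

Equal replication does not make this comparison fair. Thirty farms per variety is generally enough where genetic SD is less than double residual SD. Above that, the two-stage estimate tends to run low, and more than 100 may be necessary. I ask the authors to simulate each set through ranking and both fits, taking the landrace ratio up to at least four, and to replicate each accordingly. They should also plot quasi-variances against means for each set and list varieties always ranked first or last. If the landrace tails soar, they should retain those varieties and add farms, or else publish the maturity orders without comparing the SDs.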